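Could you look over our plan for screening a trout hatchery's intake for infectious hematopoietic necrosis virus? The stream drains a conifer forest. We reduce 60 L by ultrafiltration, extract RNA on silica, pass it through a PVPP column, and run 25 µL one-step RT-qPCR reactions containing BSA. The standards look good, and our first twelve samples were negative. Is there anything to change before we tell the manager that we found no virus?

Rerun them with T4 gene 32 protein (gp32) as well as BSA. Ultrafiltration concentrates humic substances, and enough can pass both columns to hide viral RNA. BSA alone may recover a cycle or nothing, whereas gp32 can recover five or more, probably by assisting reverse transcription.

1. Use final concentrations of 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. Master mix for 100 reactions takes 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL BSA. Use it for standards too, with 5 µL of template per well.
2. Evidence for this recipe is thin and results vary between labs, so test it. Spike target RNA into your worst extracts and clean water, and run no additive, BSA, gp32, and both in triplicate on one plate. Keep the mix with the fewest failures and least delay.
3. Spike an aliquot of every sample, using the fish virus assay itself. If it trails spiked water by more than about two cycles, dilute or repurify and retest.

Tell the manager that any negative still showing that delay is inconclusive.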